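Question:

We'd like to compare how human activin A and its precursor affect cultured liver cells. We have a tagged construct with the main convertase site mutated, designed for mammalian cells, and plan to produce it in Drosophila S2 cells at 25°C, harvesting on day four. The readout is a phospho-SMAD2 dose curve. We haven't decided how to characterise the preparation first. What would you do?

Best answer: Your comparison depends on a small alteration shutting a process down completely. Often it merely turns the process down, and a responsive system makes much of the rest. Fibroblasts in which large T inhibits the regulator p53 still switch on p53's targets after severe DNA damage, probably because the inhibition is incomplete.

If S2 proteases cut your mutant at all, mature activin could produce signal at the top doses and make the precursor look more potent than it is.

I don't know that they will, but protection needn't carry over between hosts. The GDF15 mutant R193A resists processing in SW480 while giving mature-sized protein in Caco-2, perhaps through a backup site. List every convertase motif in your full precursor, and check that the predicted products keep your tag. Then run reduced S2 medium from empty vector, wild type and mutant on one blot. If mature protein isn't negligible at your highest dose, switch hosts or test a double mutant.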